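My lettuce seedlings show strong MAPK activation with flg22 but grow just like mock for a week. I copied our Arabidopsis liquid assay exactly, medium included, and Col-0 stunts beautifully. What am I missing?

Probably conditions in which lettuce can show a growth penalty, and I'd suspect the sucrose first. The MAPK result shows perception and Col-0 shows that the peptide works, but neither tells you that the medium and well size suit lettuce. I would work through these in order.

1. Sucrose may be masking the effect. Col-0 stunts despite the usual 1%, but in another species it can hide inhibition, perhaps by offsetting the cost of defence. That isn't established for lettuce, so if your treatment medium contains sucrose, compare it with the same recipe without.

2. The controls may be growth limited. Lettuce soon outgrows a small well and can turn glassy when submerged in sugary MS. Weigh spare seedlings at transfer and compare them with day-seven mocks, looking for a severalfold gain. If growth is poor, move to 6-well plates with 2 to 3 mL, keep the shoots above the liquid and shake gently. Compare quarter- and half-strength MS against your current recipe.

3. The peptide may not last. MAPK activation takes minutes, whereas stunting needs days of signalling, and bigger seedlings can clear the dose sooner. Use 1 µM and replace the medium every one or two days, including in the mocks. You can check by applying two-day-old treated medium to Col-0 in your MAPK assay, alongside spent mock medium with and without fresh flg22.

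4. Total weight may be hiding the response. Early lettuce growth draws on seed reserves and is largely water uptake. Start one or two days after germination with matched radicles, and measure root elongation and root weight separately. If your MAPK samples were leaves, test roots too, since they receive most of the exposure.

The quickest way forward is one trial comparing your present setup, the same without sucrose, and a sucrose-free version of the roomier, more dilute one, each with mock, a single dose and refreshed flg22, using about 12 seedlings per group. Keep whichever gives healthy mocks and reproducible inhibition, even if weaker than in Col-0. Germinate at around 20 °C, because warmth makes lettuce germination patchy.

If fast-growing seedlings still ignore repeated doses without sucrose, try two or three other cultivars. Strong early signalling does not always lead to stunting, and in that case MAPK activation backed by a ROS burst or defence gene induction is a sound readout.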